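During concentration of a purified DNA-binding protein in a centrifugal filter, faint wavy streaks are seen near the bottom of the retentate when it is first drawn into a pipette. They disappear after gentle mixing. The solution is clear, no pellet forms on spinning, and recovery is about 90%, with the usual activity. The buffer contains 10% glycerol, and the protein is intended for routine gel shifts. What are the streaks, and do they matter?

The streaks are almost certainly schlieren, the ripples you see when liquids of different refractive index meet, and they're harmless. During the spin, protein builds up near the membrane and forms a dense layer at the bottom of the retentate. Drawing that through the more dilute solution above bends the light until the two mix. Glycerol passes through the membrane, so it contributes little unless you've also been exchanging buffers.

Precipitate would leave haze, flecks or a pellet. With a clear solution, 90% recovery and normal activity, your protein is fine to use for gel shifts.

A few habits are useful when you concentrate it:

- Mix the retentate gently before measuring concentration or aliquoting, because a sample from the top or bottom alone can be misleading.
- If you're concentrating much further, pause every 5 to 10 minutes to mix, since the bottom layer can be far more concentrated than the average. Avoid bubbles and keep the tip off the membrane.
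- Keep the flow-through as a convenient A280 blank, provided the protein was retained.

There's no need to change the buffer or add a cleanup step. Measure the mixed stock, freeze it in small aliquots, and go ahead with your gel shifts.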